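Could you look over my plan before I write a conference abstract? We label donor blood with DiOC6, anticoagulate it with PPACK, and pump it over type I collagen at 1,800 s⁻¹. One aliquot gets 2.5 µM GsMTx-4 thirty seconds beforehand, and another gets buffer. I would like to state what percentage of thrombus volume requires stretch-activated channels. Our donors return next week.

A quick percentage from those two aliquots could count lost ATP signalling as stretch-channel activity. Expect your peptide dose to take about 40% off calcium responses through P2X1, which itself helps build thrombi in blood. When the donors return, add two solvent-matched aliquots, one with 1 µM NF449 and one with NF449 plus GsMTx-4. Make sure beforehand that NF449 shuts down P2X1 entirely. Then work out 100 × (1 − combined-treatment volume/NF449-only volume), donor by donor. Present that in your abstract as the percentage sensitive to GsMTx-4 while P2X1 is blocked.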